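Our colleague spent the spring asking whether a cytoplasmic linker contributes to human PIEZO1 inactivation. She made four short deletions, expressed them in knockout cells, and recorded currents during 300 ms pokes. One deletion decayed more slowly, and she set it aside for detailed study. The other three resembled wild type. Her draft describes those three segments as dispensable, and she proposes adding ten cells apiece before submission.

The three negatives need further study too. Force fades during a held poke, probably deactivating channels, so even severely impaired inactivation can yield an ordinary time constant. Extra cells cannot remove that bias.

She should pressure-clamp every deletion and wild type, comparing peak-to-end current ratios during 500 ms near-saturating suction. She should also compare how strongly a −20 mmHg prepulse suppresses a −60 mmHg response. Until both match, she can claim only that poke-evoked decay was not detectably changed. Reports of this masking are mixed, so she should check each deletion's two sets of recordings against each other.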